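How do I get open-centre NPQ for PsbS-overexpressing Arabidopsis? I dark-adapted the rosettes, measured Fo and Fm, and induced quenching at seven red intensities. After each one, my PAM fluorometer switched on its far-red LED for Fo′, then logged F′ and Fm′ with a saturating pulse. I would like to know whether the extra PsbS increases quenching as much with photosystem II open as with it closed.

The natural first try is (Fo/Fo′ − 1) × Fm/Fo after removing photosystem I fluorescence. That can come out too low, because switching on the instrument's far-red may also increase its measuring light, exaggerating Fo′. Find the factor g = far-red on / far-red off on a nonliving fluorescent target at identical settings, and divide your raw far-red values by it first.

Then plot Fm/F′ − 1 versus Fm/Fm′ − 1 for each leaf, with centres reopened. The slope of these near-simultaneous pairs estimates open NPQ relative to closed NPQ and should confirm your corrected result.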